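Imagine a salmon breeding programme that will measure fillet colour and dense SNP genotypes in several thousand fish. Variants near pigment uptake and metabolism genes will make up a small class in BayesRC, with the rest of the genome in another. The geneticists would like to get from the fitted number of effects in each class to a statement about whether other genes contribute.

A fitted count is a sum of inclusion probabilities, and non-causal SNPs contribute to it too. For the outside class, the mean count is C = Σ pⱼ, where pⱼ is the posterior probability that SNP j has a non-zero effect. If 500,000 SNPs averaged just 0.004, C would be 2,000.

Counts of that order can arise in cattle simulations with no outside causes, perhaps through linkage disequilibrium or because tiny effects are hard to tell from zero. Hence C must be compared with C₀, the count obtained when the annotation is complete.

To obtain C₀ for these salmon, form g = Xb from their full genotype matrix X, allowing non-zero entries in b only within the pigment class. Add independent noise with variance Var(g)(1 − h²)/h², where h² is the heritability of fillet colour. Refit under the original settings, repeating across plausible numbers and sizes of effects.

If C greatly exceeds these C₀ values, infer possible contributions from elsewhere. If it lies among them, infer neither their presence nor their absence. Then move increasing fractions of b's non-zero entries outside, and report each fraction that reproduces C.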